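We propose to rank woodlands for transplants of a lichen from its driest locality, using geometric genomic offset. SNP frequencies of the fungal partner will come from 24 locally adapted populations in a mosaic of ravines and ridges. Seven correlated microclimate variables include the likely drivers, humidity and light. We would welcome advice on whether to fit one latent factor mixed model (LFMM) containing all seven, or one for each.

The choice turns on how much two dozen observations can say about predictors that rise and fall together. A regression can estimate their combined effect fairly well while apportioning it badly, and a score that squares the coefficients turns those errors into apparent signal.

Here, a joint model would have to separate humidity from its companions at every SNP. The noise would probably inflate some woodlands' offsets more than others, so good transplant sites could be rejected. Separate models have their own fault, since they count shared effects repeatedly, but in patchy landscapes that can be the smaller loss. The support comes from simulation, so for a lichen it is a suspicion to check.

I recommend one LFMM per variable. Standardize the variables, scale the candidate woodlands identically, and bind the seven effect vectors into a matrix B, with a row for each of the L SNPs. Compute dᵀBᵀBd/L, where d holds the environmental differences between source and woodland. Repeat with each population omitted, compare with squared Euclidean distance, and favour woodlands whose offsets stay low.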